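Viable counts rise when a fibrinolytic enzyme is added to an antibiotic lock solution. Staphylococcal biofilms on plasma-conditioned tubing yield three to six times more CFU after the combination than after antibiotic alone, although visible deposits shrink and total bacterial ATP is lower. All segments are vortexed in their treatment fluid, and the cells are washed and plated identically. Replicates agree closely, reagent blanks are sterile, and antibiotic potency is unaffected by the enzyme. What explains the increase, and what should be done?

Most likely the enzyme is breaking up fibrin-bound aggregates that survive vortexing, so the same or fewer survivors produce more colonies. A clump gives one colony however many live cells it contains, and cells left on the tubing give none. Antibiotic alone therefore looks better than it is, even with identical handling and tight replicates. Smaller deposits and lower ATP fit this, although ATP also reflects metabolic state and doesn't prove extra killing.

Equalise recovery before comparing treatments. After exposure, wash the antibiotic from both the segments and the cells pelleted from their fluid. Give every arm the same short fibrinolytic digestion, starting with 15 to 30 minutes at 37 °C, then vortex and bath sonicate for about five minutes. Supply plasminogen if your enzyme is an activator, and check that the procedure doesn't reduce planktonic counts and leaves similar particle sizes in every arm. Include untreated and enzyme-only controls, since a rise with enzyme alone that disappears after this step points to dispersal rather than growth.

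The quickest test is to split a washed antibiotic-only suspension and plate it after enzyme or buffer. A severalfold jump within minutes, with fewer clumps under the microscope, confirms disaggregation. Digest the vortexed tubing separately to reveal cells left attached. If clumps persist, try trypsin or proteinase K with the same viability check.

After equal dispersal, lower total counts with the combination support extra killing, and equal counts mean none was detectable. Should it still yield more CFU, treat the extra survival as real and run a time-kill with all four arms. Whatever the result, count fluid and tubing separately, because live cells released from a catheter could enter the bloodstream.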